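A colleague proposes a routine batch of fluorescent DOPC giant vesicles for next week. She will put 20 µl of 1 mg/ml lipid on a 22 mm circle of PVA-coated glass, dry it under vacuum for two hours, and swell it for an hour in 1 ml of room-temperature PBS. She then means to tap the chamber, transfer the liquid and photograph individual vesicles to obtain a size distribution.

**Review.** The drying and swelling are sound, but the tap has to go. It suits low-salt Tris, in which DOPC vesicles are already separate and closed. Her PBS will produce a crowded layer of hemispheres still connected to the PVA, and tapping will fill the sample with compact clusters that are hard to size.

The essential revision is to release the vesicles by gently aspirating and dispensing 200 µl of buffer just above the surface. She should not add a sonication step, as even a short burst leaves more vesicles with tubules inside or debris attached.

I would also reduce the lipid to 5 µl, laid down uniformly with a microsyringe. That amount works with pipetting and may give fewer, better-spaced vesicles, though it is unproven that the reduction alone would prevent clusters.

She should view the film before harvesting, then use a cut tip to load a chamber treated with 3 mg/ml beta-casein and score singles, clusters and damaged vesicles. I recommend going ahead with the lighter film and the pipette harvest.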